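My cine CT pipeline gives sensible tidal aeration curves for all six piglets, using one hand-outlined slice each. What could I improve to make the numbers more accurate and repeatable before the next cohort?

The biggest gain will probably come from sampling more lung, because one slice may not represent the rest, and different tissue moves through it during each breath. I would record cine at three landmark-defined levels (apical, hilar and basal, clear of the diaphragm), using the widest detector coverage available. Add whole-lung scans during inspiratory and expiratory holds as a reference, allowing for some extra recruitment or collapse during the holds.

Then I would make these changes, in order:

- Standardise lung history. Fix posture, PEEP, inspired oxygen, rate and tidal volume (typically 6 to 8 mL/kg), and prevent spontaneous effort. If the model allows, recruit identically and wait five minutes before scanning.
- Segment every frame automatically, then correct by hand. Thresholding at about -1000 to -200 HU suits healthy lung, but misses atelectasis, so injured lungs need registration-propagated outlines or a trained model.
- Limit temporal blur. Use the fastest rotation, ideally 0.5 s or less, with half-scan reconstruction. Record at least five breaths alongside airway pressure and flow, then average by phase.
- Keep the HU scale stable. Fix the voltage (80 to 100 kV is reasonable), slice thickness and a medium-smooth kernel, scan before any contrast, and check air and water each session.
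- Report regional results. Split the lung into ventral, middle and dorsal thirds, since the overall mean can hide dependent collapse.
- Check the basal slice for motion bias. Just above the diaphragm, pig lung can get denser towards the hila, so inspiration carries denser tissue into the plane and hides part of the density fall. This doesn't hold everywhere, so compare three adjacent cine slices in your piglets. If it does, report the fall as probably conservative.

If slice drift remains obvious, gated 4D CT with deformable registration lets you follow the same tissue, at the cost of more dose and analysis. If you only need the two ends of the breath, the hold scans may be enough.

Before the next cohort, have two people outline the existing six piglets blind and calculate Bland-Altman limits of agreement. Then scan the first new animal twice, repositioning in between. Those checks will show whether outlining or acquisition contributes more noise, and how small an effect you can trust.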